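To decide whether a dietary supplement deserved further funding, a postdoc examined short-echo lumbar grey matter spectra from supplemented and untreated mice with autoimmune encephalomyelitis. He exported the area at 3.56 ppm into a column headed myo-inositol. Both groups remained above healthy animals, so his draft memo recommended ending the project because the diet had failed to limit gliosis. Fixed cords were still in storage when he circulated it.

The memo's conclusion does not follow from that column. In this tissue the peak appears to be mainly glycine, so its persistence more plausibly reflects continuing disturbance of amino acid metabolism. The diet could have reduced gliosis while leaving the area high.

He should return to the raw spectra and fit glycine alongside myo-inositol, using basis signals matched to the acquisition and a window reaching 4.2 ppm. Myo-inositol can be called elevated only if its other resonances, such as the one at 4.06 ppm, are elevated as well. He should count the animals in each arm with Cramér-Rao bounds no higher than about 15%. If few qualify for myo-inositol, the diet's effect on it is unknown. Any creatine ratios also require stable creatine relative to water.

Glycine dominance has not been widely tested, so he should confirm that leaving it out degrades the fit around 3.45–3.65 ppm in cord, with little effect in hippocampus. The funding decision should wait until the stored cords have been stained for astrocytes and microglia.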